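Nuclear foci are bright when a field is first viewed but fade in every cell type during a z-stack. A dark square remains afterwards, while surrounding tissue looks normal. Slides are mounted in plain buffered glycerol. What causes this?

This is photobleaching. The dark square is the area you scanned, and plain glycerol has no antifade to protect the dyes. I would make these changes in order:

1. Soak off the coverslip in PBS and remount in an antifade such as ProLong Diamond, cured for 24 hours, or Vectashield, which is ready immediately but can dim Alexa Fluor 647.
2. Start at about 1% laser power, raise the detector gain, and reduce averaging and unnecessary slices.
3. Find fields using DAPI at low power, and set exposure on a spare area.
4. If fading persists, replace FITC or similar dyes with Alexa Fluor 488 or 568.

To check the fix, scan one plane 20 times and compare the first and last frames. Use fresh fields for measurements, since bleached ones won't recover.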